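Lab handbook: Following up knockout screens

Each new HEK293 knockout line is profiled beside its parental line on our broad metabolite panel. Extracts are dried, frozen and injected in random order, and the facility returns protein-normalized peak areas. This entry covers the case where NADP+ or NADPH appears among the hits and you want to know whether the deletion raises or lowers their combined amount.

1. Hold the conclusion. The panel can give the wrong sign despite matched replicates, probably because a deletion alters extract chemistry and therefore cofactor losses. The frequency of this error is not established.

2. Inspect nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. Conflict is a warning, but agreement does not excuse remeasurement.

3. Plate five new wells per line, plus protein and spike wells. Stored extracts cannot give back degraded material.

4. Aspirate and immediately add cold acetonitrile:methanol:water (40:40:20) containing 0.1 M formic acid to stop enzymes. After three minutes on ice, add 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH. This step deserves the most care.

5. Centrifuge cold and run targeted LC-MS that day to limit decay. Give each form its own fresh calibration curve, because their responses differ.

6. Spike each form separately into the solvent for spare wells of both lines to reveal loss and interconversion. Recovery is (spiked − unspiked) / amount added. Differences between lines must be well below your effect.

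7. Report both forms and (moles NADP+ + moles NADPH) / protein, with the fold change and confidence interval. Prefer this validated result, and disclose any disagreement.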